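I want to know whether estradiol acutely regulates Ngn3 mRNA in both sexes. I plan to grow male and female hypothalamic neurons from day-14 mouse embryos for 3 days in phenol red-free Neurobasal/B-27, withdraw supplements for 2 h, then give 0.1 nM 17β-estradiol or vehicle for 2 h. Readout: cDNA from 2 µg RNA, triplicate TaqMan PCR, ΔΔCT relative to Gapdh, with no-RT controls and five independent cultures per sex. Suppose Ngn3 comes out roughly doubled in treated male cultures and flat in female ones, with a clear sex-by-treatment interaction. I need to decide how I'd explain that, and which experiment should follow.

Consider what these neurons experience. After three days in B-27, they abruptly lose insulin, antioxidants and steroids, including progesterone, and spend four hours without them. Growth signaling will fall, but Neurobasal still supplies glucose and amino acids, so they should remain viable and responsive. Could estradiol merely be rescuing a withdrawal-induced fall in Ngn3? That would require a roughly twofold, male-specific decline within hours. It is possible but less likely than induction, and it would still represent regulation, since vehicle cultures undergo the same wait.

During the final two hours, 0.1 nM estradiol can occupy a substantial share of its receptors and change a short-lived transcription factor message. Gapdh can respond to estrogen too, but faking your result would require its abundant, long-lived mRNA to halve in two hours, in males only. That is implausible, and with equal RNA input it would show as a one-cycle shift in raw CT.

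I would conclude that estradiol acutely raises Ngn3 mRNA in male but not female neurons under these conditions. Because day 14 precedes the main prenatal testosterone surge, sex chromosome complement is the leading explanation. Compare vehicle ΔCT values between sexes: females may already express Ngn3 at the level that treated males reach.

Next, repeat the treatment in Four Core Genotypes cultures, which separate chromosomal from gonadal sex. I would expect the response to follow XY regardless of gonad type. Include a fulvestrant arm to test dependence on classical estrogen receptors, and an unwithdrawn sample to distinguish induction from rescue.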